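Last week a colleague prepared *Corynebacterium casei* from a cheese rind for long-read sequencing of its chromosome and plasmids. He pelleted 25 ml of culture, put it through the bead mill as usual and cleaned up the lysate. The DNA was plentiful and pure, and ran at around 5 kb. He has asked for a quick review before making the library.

Milling probably sheared this DNA, and plain detergent may not open the cells. In *C. glutamicum*, adding Zymolyase can yield roughly 20 kb, perhaps because this yeast glucanase preparation also carries protease. Transfer to *C. casei* is uncertain, so pilot it with and without enzyme.

Per pellet, use 30 units of Zymolyase 100T in 2 ml of SDS, Triton X-100 and Tween-80 (2% each), DTT (5 mM), NaCl (250 mM), EDTA (2 mM) and RNase A (1 mg/ml). Follow 30 minutes at 50°C with 3 hours at 37°C. Purify gently with phenol-chloroform and isopropanol, then compare size and yield.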